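If you were an oceanographer, you would expect an occupied diatom to announce itself, because its symbiont, *Richelia*, normally fluoresces orange. But in some blooms it is inexplicably red, and disappears among the host's chloroplasts. Counting more filters won't help. You have to squash living cells and recognise it by shape.

Now imagine examining skin for scabies. Your checklist says mites, eggs and droppings, but the slide holds a detached leg and half an eggshell. You can scan every field and still call it negative. In both jobs, extra effort fails because the target has a form that the search doesn't admit. Try that thought on a protein.

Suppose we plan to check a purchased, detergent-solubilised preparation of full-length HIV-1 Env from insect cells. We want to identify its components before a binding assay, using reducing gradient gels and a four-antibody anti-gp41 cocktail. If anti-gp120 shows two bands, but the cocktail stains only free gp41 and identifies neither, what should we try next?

Again we have a search that succeeds on one form, and whose silence about another could mean either absence or blindness. Free gp41 is our orange symbiont, our whole mite. Overlook the precursor and we would accept a mixture as fully cleaved. With insect material that is only a suspicion, and different sugars will shift the sizes. Nor can we retrain our eyes, as the scabies reader can. We need another probe.

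With virions, a cocktail can stain gp41 brightly yet miss probable gp160 near 140 kDa, and nobody has established why. So provisionally call our upper band precursor. Use 2F5, directed at the membrane-proximal external region, at 2 µg/ml, having confirmed the epitope. Include an Env-free control, and trust a blank only if comparable control gp160 stains. Even weak specific staining of the upper band, with none of the lower, would support reporting a mixture of cleaved and uncleaved Env.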